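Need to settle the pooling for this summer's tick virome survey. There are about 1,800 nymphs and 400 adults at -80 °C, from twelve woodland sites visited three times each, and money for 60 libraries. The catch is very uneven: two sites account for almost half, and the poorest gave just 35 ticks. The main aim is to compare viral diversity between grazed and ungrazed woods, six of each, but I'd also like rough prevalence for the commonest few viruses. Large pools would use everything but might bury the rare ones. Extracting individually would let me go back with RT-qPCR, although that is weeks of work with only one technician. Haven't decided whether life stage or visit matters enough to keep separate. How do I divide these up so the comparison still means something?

I'd sequence nymphs only, in five libraries of ten per site. Your replication is six woods against six, so equal effort matters more than using every tick, and mixing in adults would confound grazing with life stage.

- Draw 50 nymphs per site at random within visits, keeping the seasonal mix as similar as possible. Five libraries per site is too few to test visit well.
- Extract in groups of five from the same visit, then combine two extracts per library and keep the remainder. That is at most 120 extractions, or about two weeks. Mix grazed and ungrazed sites within batches.
- Keep pools at ten even where a site fills only two or three, and spend the spare libraries on blanks.
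- Compare diversity with site as the replicate, rarefied to equal pools and reads, then repeat without the poorest site.
- Run RT-qPCR on the retained extracts and estimate prevalence with PoolTestR, allowing for site. Expect useful figures per grazing category, but wide intervals per wood.

Above roughly 40% prevalence, nearly all groups of five will be positive, so test about 100 spare nymphs individually for those viruses. If nearly every site has 100 nymphs, libraries of 20 would catch more rare viruses for twice the extractions. Keep the adults frozen for targeted follow-up.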